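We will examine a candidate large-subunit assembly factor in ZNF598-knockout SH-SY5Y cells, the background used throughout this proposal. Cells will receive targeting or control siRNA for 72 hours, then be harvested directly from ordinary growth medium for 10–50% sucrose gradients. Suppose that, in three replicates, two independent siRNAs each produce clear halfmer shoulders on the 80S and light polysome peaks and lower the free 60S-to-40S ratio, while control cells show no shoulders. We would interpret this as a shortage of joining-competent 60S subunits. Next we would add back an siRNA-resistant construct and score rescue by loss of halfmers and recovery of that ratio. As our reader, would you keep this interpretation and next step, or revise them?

A halfmer is an mRNA carrying one or more complete ribosomes plus a small subunit that has not acquired its partner. Shoulders alone would leave me unsure whether large subunits were scarce or whether the joining step itself was impaired. The accompanying fall in free 60S relative to 40S favours scarcity, since a pure joining-factor defect should leave unused 60S subunits behind.

I need to consider the knockout, because every sample shares it. ZNF598 acts on collided elongating ribosomes, and its absence could change how stalled ribosomes persist on messages. But collisions involve whole 80S particles, which would add to the disome and heavier peaks without readily creating half-steps between them. The controls also lack ZNF598 and show no shoulders. The background might influence the severity of the phenotype, but it does not undermine the reading in the cells this proposal uses.

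Next I compare how the cultures reach the gradient. Both undergo transfection and 72 hours of growth, and both are harvested from ordinary medium, with no starvation or recovery step to disturb initiation. Knockdown might slow growth, yet general translational repression would mainly shift polysomes into the 80S peak. A magnesium or salt problem should affect the controls too, and simple subunit dissociation would release both subunits together. Neither explains this selective pattern across three replicates.

Off-target silencing is unlikely with two independent siRNAs, and a resistant construct tests it directly. Scoring both the shoulders and the ratio asks whether the whole defect reverses. I also notice that the claim stops at a shortage of competent subunits, so it does not require proof that the factor acts directly at a particular assembly step.

I would keep the interpretation and proceed with the siRNA-resistant rescue, scored as proposed. Given those profiles, I would be confident that these cells are short of joining-competent 60S subunits.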